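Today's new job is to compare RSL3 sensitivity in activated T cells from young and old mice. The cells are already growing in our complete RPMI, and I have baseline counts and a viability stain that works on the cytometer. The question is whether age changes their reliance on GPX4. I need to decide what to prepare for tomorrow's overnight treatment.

Our "complete" RPMI includes β-mercaptoethanol. In motor neuron medium, that thiol can conceal RSL3-driven ferroptosis even when the B27 lacks antioxidants, so targeting GPX4 downstream of cysteine is no safeguard. Both age groups could look falsely resistant. Findings vary between labs, and I must test whether this applies to T cells. I will wash each sample, split it into medium with or without the additive, and titrate RSL3 diluted in the matching medium. Each half gets its own vehicle control, especially because mouse T cells may suffer from the withdrawal itself.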